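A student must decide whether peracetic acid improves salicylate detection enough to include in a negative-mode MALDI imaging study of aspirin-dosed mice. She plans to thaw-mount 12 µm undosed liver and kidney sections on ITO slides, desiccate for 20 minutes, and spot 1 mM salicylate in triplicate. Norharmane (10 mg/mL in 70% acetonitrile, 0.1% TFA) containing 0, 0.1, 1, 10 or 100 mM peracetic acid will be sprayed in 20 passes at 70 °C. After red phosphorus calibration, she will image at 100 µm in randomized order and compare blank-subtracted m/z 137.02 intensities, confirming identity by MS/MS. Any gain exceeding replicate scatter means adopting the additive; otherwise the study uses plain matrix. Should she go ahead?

Equal spots on both organs, blank subtraction and randomized imaging make this a reasonable comparison of five formulations. But she will drop the additive altogether if none wins, so what might lie between them? Norharmane is about 60 mM here, so 100 mM oxidant could well damage it, while 0.1 mM may do nothing. That leaves only two plausible doses, tenfold apart, and assumes that any benefit is broad enough to reach one of them.

Reasoning cannot say whether it is. What is known comes from a small amount of experimental data on this recipe: salicylate signal roughly doubles near 5 mM, where crystals on tissue are finest and most even, yet barely changes at 1 mM and falls below plain matrix at 10 mM. Her screen would probably return a convincing negative, with no hint that refinement was worthwhile.

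I would have her replace the series with 0, 2, 3.5, 5 and 7 mM from the outset, on the same spotted tissues, and only then apply her decision rule.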